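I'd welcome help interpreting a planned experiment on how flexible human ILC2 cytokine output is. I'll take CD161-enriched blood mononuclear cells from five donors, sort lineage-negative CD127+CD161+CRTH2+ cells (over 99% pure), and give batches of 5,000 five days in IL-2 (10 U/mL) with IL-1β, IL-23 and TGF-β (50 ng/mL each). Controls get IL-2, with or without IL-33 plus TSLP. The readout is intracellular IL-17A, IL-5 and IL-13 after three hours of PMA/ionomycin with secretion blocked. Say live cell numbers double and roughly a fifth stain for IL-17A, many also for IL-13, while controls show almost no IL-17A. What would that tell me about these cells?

The stain reports IL-17A protein accumulated inside individual cells during three hours of strong stimulation. It therefore measures what a cell can make, and the main question is whether the positive cells descend from ILC2s.

Suppose no ILC2 could make IL-17A. The signal would then have to come from stray ILC3s, their precursors or Th17 cells, which CD161 enrichment retains and your cytokines favour. At over 99% purity, you start with fewer than 50 contaminants and finish with about 2,000 IL-17A-positive cells. That requires at least 40-fold expansion, or more than five divisions in five days, even if every contaminant responds and all its progeny stain. This is unlikely for resting blood cells, and you would expect a mostly IL-13-negative population. Your many double positives argue against it. With ordinary singlet and viability gating, staining artefacts are also a poor explanation, particularly as the controls receive the same stimulation and remain negative.

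A more realistic limit is that the response may come from a predisposed subset. Blood ILC2s include c-Kit-positive, CCR6-positive cells with some ILC3-like features, and these could supply much of that fifth. The controls show that IL-17A production is not readily available under maintenance or type 2 conditions, but they cannot show that all ILC2s are equally flexible. Sorting by c-Kit and CCR6 would address that if it matters to you.

I would read your result as good evidence that at least some human blood ILC2s can acquire the capacity to make IL-17A under IL-1β, IL-23 and TGF-β. The double positives indicate a mixed type 2/type 17 state, while any fall in IL-5 would suggest partial dampening of the type 2 programme. That is functional plasticity in culture, although it would not establish stable conversion to ILC3s or secretion in response to physiological triggers.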